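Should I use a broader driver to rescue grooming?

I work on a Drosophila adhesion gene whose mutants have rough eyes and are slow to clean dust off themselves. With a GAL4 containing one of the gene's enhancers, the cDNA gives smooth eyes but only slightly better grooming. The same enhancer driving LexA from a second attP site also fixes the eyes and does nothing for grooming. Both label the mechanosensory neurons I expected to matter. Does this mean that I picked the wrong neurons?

Best answer: They may still be the right ones. An extra copy of the gene's enhancer could be spoiling grooming while leaving eyes alone, and you put that DNA into both lines.

Dust some non-mutant flies carrying just the GAL4 or just the LexA, keeping the rescue's copy number, beside matched flies with neither. If both lines groom poorly, your failed rescues say nothing about location. A different enhancer in the same vector and attP site will help separate fragment from backbone.

Then switch to a narrow driver from some other gene. Confirm that it reaches your mechanosensory neurons and does not affect grooming alone. Redo the cDNA rescue and add knockdown, leaving out everything containing the old fragment, including split drivers and GAL80s. If rescue is complete and knockdown mimics the mutant, see which targeted cells express the gene before naming the site.

There is too little evidence to say how often this happens. Should your original drivers prove harmless, try broader coverage, and consider expression timing, level, isoform and background.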